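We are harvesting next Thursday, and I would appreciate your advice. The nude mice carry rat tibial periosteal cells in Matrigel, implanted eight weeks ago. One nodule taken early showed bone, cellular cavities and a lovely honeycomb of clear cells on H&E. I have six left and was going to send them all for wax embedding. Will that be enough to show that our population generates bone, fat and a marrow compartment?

Please change Thursday's plan, because that honeycomb may be leftover Matrigel, and embedding everything would wash away the lipid you need to check.

Halve three nodules, sending one half of each to wax and freezing the other. Do perilipin staining, plus Oil Red O on the frozen halves, with fat pad prepared in parallel. Claim adipocytes only if you see perilipin borders and the lipid stain agrees. If the fat pad alone stains, report probable residual matrix. That diagnosis is by exclusion, and it would not rule out adipogenic potential.

Keep the other three fresh, since the cavities could simply be inflamed. Collect plenty of flow events for lineage-negative, Sca-1-positive, c-Kit-positive cells, with CD34 and CD16/32 for downstream progenitors. In sections, use native marrow as your reference for sinusoids, megakaryocytes and maturing blood lineages.

Once the tissues are identified, confirm donor bone with RT1a and osteopontin, and host blood with mouse-specific CD45. Any fat needs a donor label too. Without long-term reconstitution, stop at "marrow-like."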